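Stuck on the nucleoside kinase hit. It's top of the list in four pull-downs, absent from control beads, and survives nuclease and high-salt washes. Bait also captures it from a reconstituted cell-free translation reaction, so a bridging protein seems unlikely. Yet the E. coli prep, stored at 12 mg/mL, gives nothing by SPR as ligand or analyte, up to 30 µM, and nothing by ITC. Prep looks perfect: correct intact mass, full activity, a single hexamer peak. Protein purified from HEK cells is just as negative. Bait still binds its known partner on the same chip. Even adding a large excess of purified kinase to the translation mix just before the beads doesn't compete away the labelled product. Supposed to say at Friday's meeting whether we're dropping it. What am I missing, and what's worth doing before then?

My best bet is that the bait binds the unassembled kinase subunit, through a surface buried in the hexamer. Cells and translation reactions contain newly made subunits, whereas your purified preps are mature enzyme. That would explain both the negative biophysics and the failed competition, so don't drop it yet.

Before Friday, try making monomers on the chip. Amine-couple the kinase sparsely with light activation, then give 30 to 60 second pulses of 10 mM glycine, stepping from pH 3 toward 2. Singly tethered hexamers should fall to one sixth of the immobilised signal. Then reinject bait in running buffer, with an unrelated analyte and an unrelated acid-treated ligand as stickiness controls. Your hexamer may resist or unfold, leaving a negative unresolved.

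In parallel, translate briefly, stop with puromycin, spin out ribosomes and aggregates, and add bait to aliquots at intervals from zero to about two hours. Capture should fall as hexamers form. Assembly may be slow at these concentrations, so the more decisive test is to run the reaction over size exclusion and pull down from each fraction, comparing capture per unit of label. Binding in the monomer or small oligomer fractions, with none at the hexamer position, would make the case.

The main alternative is that the bait recognises incompletely folded chains, either as a chaperone or through stickiness. Include an unrelated translated protein, and check that the captured kinase is full length. If only aggregates bind, or the control binds equally well, I'd deprioritise it.

Afterwards, make interface mutants, confirm that they are folded and monomeric, and repeat the SPR. Diluting the stock is a cheap try, but a stable hexamer may never dissociate. On Friday, say that the hexamer doesn't bind and the decision rests on testing the free subunit.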